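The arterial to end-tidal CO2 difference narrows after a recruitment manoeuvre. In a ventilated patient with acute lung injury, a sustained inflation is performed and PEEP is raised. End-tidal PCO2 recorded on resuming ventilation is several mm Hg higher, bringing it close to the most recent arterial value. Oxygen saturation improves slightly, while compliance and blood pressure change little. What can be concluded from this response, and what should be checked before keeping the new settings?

Very little can be concluded yet, because the narrowing may simply be a breath-hold effect. During a sustained inflation, alveolar gas mixes and rises towards venous PCO2, and more CO2 returns as cardiac output recovers, so the first breaths read high whether or not lung was recruited. Even in injured lungs, a ten-second hold followed by a long exhalation can briefly bring end-tidal up to arterial or slightly above, so do not calculate dead space from those breaths. The arterial sample also predates the manoeuvre, and PaCO2 may itself have risen. Slightly better saturation with unchanged compliance is weak evidence of recruitment.

Hold tidal volume, rate and FiO2 constant, and watch the end-tidal trend. A return to baseline within a few minutes suggests washout. After 15 to 30 minutes, draw a fresh gas while averaging end-tidal over regular breaths. A smaller gap with stable or lower PaCO2 supports improved gas exchange, whereas a rise in both values suggests reduced alveolar ventilation. Volumetric capnography helps if available.

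Check PaO2/FiO2, total PEEP and plateau pressure, aiming for a plateau of 30 cm H2O or less and a driving pressure below about 15. Also assess perfusion, vasopressor needs and ideally right ventricular function, since blood pressure can hold while cardiac output falls.

Keep the higher PEEP if oxygenation stays better without worsening driving pressure, dead space or circulation. Otherwise, step back by 2 cm H2O at a time and reassess. Sudden hypotension or desaturation calls for lowering it promptly and excluding pneumothorax.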